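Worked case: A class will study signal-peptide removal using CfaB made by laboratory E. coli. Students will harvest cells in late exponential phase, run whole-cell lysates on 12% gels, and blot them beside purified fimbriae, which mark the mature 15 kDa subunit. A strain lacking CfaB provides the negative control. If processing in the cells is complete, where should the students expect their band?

The exercise reads a small difference in position as a difference in length, using samples of very unequal purity. That inference is safe only if the rest of each sample leaves migration alone. Otherwise the background contributes a displacement of its own, which is easily credited to the protein.

Here the background is whole-cell lysate, which can slow mature CfaB. Students should therefore be prepared for a band somewhat above the purified subunit even when processing is complete. Since an uncleaved precursor would also run high, they could conclude that none of the protein had been processed when all of it had.

The proper marker for mature CfaB is purified fimbriae mixed into negative lysate, and it belongs on the first gel. Make the mixture before adding sample buffer, with growth conditions, cell equivalents and band intensity matched to the test. Run it between the pure standard and the test lysate, followed by the unspiked control. Fully processed CfaB should align with the spiked marker. In doubtful cases, spike the test lysate itself: complete processing should give one intensified band, whereas retained precursor should give a doublet.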